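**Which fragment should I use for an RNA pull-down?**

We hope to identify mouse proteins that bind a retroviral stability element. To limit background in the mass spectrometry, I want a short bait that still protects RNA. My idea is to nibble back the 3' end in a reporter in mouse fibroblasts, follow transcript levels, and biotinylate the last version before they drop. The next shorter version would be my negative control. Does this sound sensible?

**Best answer:** Taking the last fragment before the drop is customary, but it assumes that nothing shorter works. There is a retroviral element for which that fails in chicken cells: successive 3' deletions reduce protection, and deleting the full flanking hairpin restores it. If yours acts similarly in mouse cells, your bait would carry surplus RNA and your negative control would contain the entire protective core. You could end up subtracting the proteins you want.

Predict the structure around the point where levels fall. Make two or three still shorter reporters, ensuring that one lacks that whole structure, and test them repeatedly alongside the uncut element and a reporter with no insert.

Recovery means you can move the boundary inward without knowing why it happened. Without recovery, stay with the last working fragment, and swap in scrambled RNA of matching length before claiming that the lost sequence matters. Restore the flanks for any follow-up at a different reporter position, where a core may not suffice.

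Hold off on biotinylation until these are measured, then label the shortest fragment that protects.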